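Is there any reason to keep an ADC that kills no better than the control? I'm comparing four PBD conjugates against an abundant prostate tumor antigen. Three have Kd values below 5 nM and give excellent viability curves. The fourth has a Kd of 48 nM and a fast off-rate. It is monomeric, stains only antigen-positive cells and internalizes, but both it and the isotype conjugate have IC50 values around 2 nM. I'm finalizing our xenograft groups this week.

A viability assay can reveal targeting only if the antibody engages its antigen at concentrations below those that kill nonspecifically. Your fourth ADC barely gets that chance. Using C/(C + Kd) at the isotype IC50, its occupancy is 2/50, or 4%, before allowing for avidity.

Keep it, because specific binding, internalization and good conjugate quality are the right entry tests. It could even come first, as tight binders tend to be captured beside blood vessels and removed faster through their target.

Run all four plus isotype with equal molar doses and drug loading. Expect a high dose to blur the ranking, and cut it roughly threefold at a time until the groups part. Allow six to seven weeks for rebound, then favor the tolerable conjugate that holds tumors down at low doses. To check why, stain for human IgG one to three days after dosing and follow blood levels for three weeks or more.

This rests on limited evidence and may not extend to sparse antigens, blood cancers or payloads without bystander activity.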